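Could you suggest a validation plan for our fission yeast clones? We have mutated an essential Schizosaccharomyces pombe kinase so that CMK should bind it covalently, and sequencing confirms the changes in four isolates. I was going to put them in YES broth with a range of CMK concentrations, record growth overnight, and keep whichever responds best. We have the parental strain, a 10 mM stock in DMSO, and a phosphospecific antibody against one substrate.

Choose your isolates by spotting them on drug plates. In budding yeast, inhibition in broth can begin wearing off after roughly one division, even when the same strain stays blocked on agar for days. An overnight curve could therefore make you discard good clones. Reports from different labs are mixed, and applying this to pombe is an extrapolation, so run your broth test alongside as a check.

First, pour YES agar with 10 µM CMK, added after cooling, and control agar with 0.1% DMSO. Equalize the densities of the isolates and parent, then spot threefold dilutions down to single colonies. Photograph daily at 30°C until control colonies are clear.

Keep isolates that grow on DMSO but poorly on CMK, provided the parent is unaffected. Adjust the concentration in agar if the distinction is weak.

Next, treat log-phase cells with 20 µM CMK and blot your substrate at zero and 15 minutes, adding samples through one cell cycle to detect any rebound. For longer treatments, try fresh doses every 20–30 minutes and blot again.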